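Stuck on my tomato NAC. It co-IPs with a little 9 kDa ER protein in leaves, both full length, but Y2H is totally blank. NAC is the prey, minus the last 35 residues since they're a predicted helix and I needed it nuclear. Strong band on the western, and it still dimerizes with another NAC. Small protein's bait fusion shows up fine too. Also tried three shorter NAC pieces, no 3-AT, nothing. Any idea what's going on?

My best bet is that you removed the binding site. A C-terminal helix on a NAC is probably a membrane anchor, and a 9 kDa ER protein may be little more than a membrane helix itself, so they could well bind within the bilayer. That would explain why every truncation fails while dimerization, which uses the N-terminal NAC domain, survives.

Put the last 35 residues back. Tail-anchored proteins can work in ordinary GAL4 two-hybrid, though how they reach the reporters is unclear. Fuse GAL4 domains to the N termini of both full-length proteins and test alongside your truncation on -His and -His/-Ade. Include empty vectors and an unrelated tail-anchored ER protein to catch sticky helices. Try both orientations, though the NAC may autoactivate as bait.

Then repeat the leaf co-IP with full-length NAC, your truncation, and GFP carrying just the last 35 residues. Include the unrelated protein here too, since shared membranes or micelles can give false co-IPs.

1. If the tail alone binds, the anchor region suffices. Map it by trimming from the N terminus, repeating the controls.
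2. If the truncation still binds, the bait may be stuck in yeast membranes, which a western wouldn't reveal. Try its soluble portion. A plant bridging protein or modification is the next possibility.
3. If only full-length binds, replace its anchor with an unrelated ER anchor. Retained binding suggests it just needs to be at the ER, while loss implicates the native helix.

I wouldn't make more anchorless fragments. If the full-length pair is blank too, move to split-ubiquitin, with NubG on the NAC's N terminus and Cub on a cytosolic end of the small protein, checking its topology first. If yeast stays blank, try split luciferase or FRET-FLIM in leaves.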